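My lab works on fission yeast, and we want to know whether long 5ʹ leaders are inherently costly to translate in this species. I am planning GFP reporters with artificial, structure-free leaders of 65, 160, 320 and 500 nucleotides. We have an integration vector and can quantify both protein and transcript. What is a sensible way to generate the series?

The standard route is to cut down one sequence optimized for minimal folding, but it can confound length with motif dosage. Avoiding pairs can enrich short cytosine-rich motifs that repress initiation in budding yeast, and longer leaders collect more. They may or may not act in your species, but excluding them is cheap.

Keep those motifs and upstream start codons out of every part of the leader, including joins. If you have no list, allow no two cytosines in a row, an unvalidated but simple substitute. Lock the start context and roughly 45 cap-proximal bases, and expand between them.

Evolve the longest version for low pairing and varied short subsequences, folding the full transcript, then recheck the shorter ones. Watch for accumulating adenine-rich tracts, which could offset a cost. Add one independent design and a distal hairpin control for scanning.

Confirm start sites and compare GFP per transcript. Budding yeast's roughly twofold decline may not transfer, so test any steep or irregular stretch by replacing the added sequence without changing its length. If output changes, sequence is contributing.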